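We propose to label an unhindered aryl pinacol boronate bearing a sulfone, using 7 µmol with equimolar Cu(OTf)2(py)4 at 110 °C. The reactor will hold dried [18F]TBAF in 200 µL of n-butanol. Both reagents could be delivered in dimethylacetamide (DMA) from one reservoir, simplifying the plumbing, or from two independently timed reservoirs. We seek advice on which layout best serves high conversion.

Review: This plumbing decision also determines the sequence of the chemistry. Reagents that share a line must arrive together, which rules out any beneficial reaction between one of them and the vessel's contents beforehand.

With one reservoir, copper could never act on fluoride ahead of the boronate. That encounter probably produces a complex that assists transmetalation, and omitting it can halve conversion at this loading. You might blame the sulfone and build an inflated precursor requirement into the method.

Choose two reservoirs, and use them to pre-stir copper with fluoride. Deliver the copper in 100 µL of DMA and program 5 minutes of stirring at room temperature. Then deliver the boronate in 300 µL of DMA and heat for 10–15 minutes. The gain may differ for your substrate, so include replicates with and without the hold before considering a higher loading.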